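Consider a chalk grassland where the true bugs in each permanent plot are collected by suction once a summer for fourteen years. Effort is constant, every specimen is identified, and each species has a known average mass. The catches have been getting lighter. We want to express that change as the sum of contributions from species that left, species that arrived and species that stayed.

Suppose a species of individual mass m yields a Poisson count with mean λ. A second catch misses it with probability exp(−λ), so its expected apparent loss is mλ·exp(−λ) even when nothing changes. We therefore need a baseline.

Shuffling two years while preserving totals N₁ and N₂ gives an expected biomass change of (N₂ − N₁) times the pooled mean mass. That baseline contains the decline itself.

Two random halves of one catch, however, share the same expected counts, so their expected difference is zero. Draw k from Poisson(N/2), requiring 0 < k < N, and allocate k random individuals to A and the others to B. Partitioning in both directions gives losses and gains at zero elapsed years.

Halving changes λ to λ/2, and hence the chance of a miss. Comparisons across years must therefore reuse the halves, A with A and B with B. Regress each component on elapsed years, including zero, in biomass per half-sample.

This argument assumes independent captures, and clumping adds noise. Field confirmation is scant, so check against real duplicate samples.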